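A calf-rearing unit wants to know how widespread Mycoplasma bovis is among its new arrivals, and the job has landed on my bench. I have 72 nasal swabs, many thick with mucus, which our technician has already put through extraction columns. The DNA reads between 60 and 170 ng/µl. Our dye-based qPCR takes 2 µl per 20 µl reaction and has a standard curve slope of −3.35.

Before booking plates, I should think about what else is in those tubes. Many wells would receive over 200 ng of DNA, mostly from the calf. That is a warning sign for inhibition, although it is no validated cutoff. Columns don't reliably remove inhibition, so a single undiluted run could make infected calves look negative.

I'll give every extract two wells, neat and 1:10, and call it positive if either amplifies with the right melt peak. Then I'll subtract the neat Cq from the diluted Cq. A clean extract should give about 3.35, while a clearly smaller or negative difference means inhibition.

The worst extracts will have no neat Cq at all, so what matters most is how many are positive only when diluted, against how many only when neat. In sheep, dilution can increase nasal positives severalfold. I don't know whether that holds for calves, and these counts will tell me.

I'll also request nasopharyngeal swabs, since a negative from the nostril won't rule out carriage at either concentration.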